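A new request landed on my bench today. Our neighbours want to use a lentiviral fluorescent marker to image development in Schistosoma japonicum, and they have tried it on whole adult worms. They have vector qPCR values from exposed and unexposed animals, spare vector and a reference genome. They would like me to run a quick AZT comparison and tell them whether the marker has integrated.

I can't let that comparison settle it. In intact S. mansoni schistosomula, antiretrovirals can leave provirus at about the untreated level even when sequencing supports integration. It is tempting to blame AZT activation and reach for nevirapine, but that drug needs none and can fail too. Exclusion or export might explain it, though both are guesses.

That knowledge is thin, and I have a different species and stage. I'll have to measure drug sensitivity here directly. I should warn the neighbours now that unchanged readings would not mean their marker failed, and base my answer on things that need no drug to get inside a worm.

I'll start by treating their vector with DNase and dividing it equally. One portion gets two hours at 65°C. Between 24 and 48 hours after exposure, I'll assay early and late cDNA. Worms given the heated portion should look almost unexposed. If they don't, leftover plasmid is my first suspect.

Next I need two independent sets of anchors in retrotransposons abundant in this species. I'll preamplify between anchor and vector, quantify vector copies, and divide by the copies in unamplified DNA diluted to match. The active portion should come out clearly ahead.

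Intact particles could still deliver DNA that never integrates, so I must sequence junctions. A read counts only if it has the vector end and no fewer than 30 uniquely mapping host bases, at mapping quality 30. I'll collapse duplicates and treat sites within 250 bases as one. Reads where the LTR's terminal CA runs straight into host DNA get their own column, because the others might be recombinants or library artifacts.

For the exploratory drug wells, I'll put the same drug and vector stocks on mammalian cells. Inhibition there would vouch only for the reagents.

If heating wipes out the signal and authentic junctions turn up, I'll report support for integration, however AZT behaves. Without junctions, I'll suspect unintegrated DNA. They will still need to check fluorescence before planning any imaging.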